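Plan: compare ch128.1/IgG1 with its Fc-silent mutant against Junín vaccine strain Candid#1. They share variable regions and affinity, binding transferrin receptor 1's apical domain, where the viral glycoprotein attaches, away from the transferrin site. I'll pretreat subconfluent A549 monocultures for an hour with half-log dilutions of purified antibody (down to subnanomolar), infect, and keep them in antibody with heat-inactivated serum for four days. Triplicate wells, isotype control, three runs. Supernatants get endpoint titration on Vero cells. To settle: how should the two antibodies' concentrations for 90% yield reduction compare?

Let's follow one A549 cell. During the first hour, antibody binds the apical domain of its transferrin receptors, which keep cycling through endosomes and back to the surface. Transferrin can still bind. When virus arrives, its attachment site is obstructed. Over four days the cell divides and makes new receptors, but we keep antibody present, so these are covered too as later rounds of infection begin. At the lowest doses, binding may be slow and uptake may deplete the antibody, but equally for both versions.

Could the cell tell the two Fc regions apart? For that to shift the curve, we would need substantial Fc-dependent killing, clearance or surface tethering. A549 cells are epithelial and essentially lack classical Fc gamma receptors, we have added no effector cells, and heat inactivation has disabled complement. There is little for the intact Fc to engage.

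Is our cell still healthy on day four? Bivalent antibody can crosslink the receptor and divert it towards degradation, reducing iron uptake even without competing with transferrin. Severe iron starvation could lower yield, but that is mainly a concern in highly sensitive blood-lineage cells. Both antibodies also have the same binding arms, so any such effect should be shared. A parallel viability reading would help us interpret the mechanism, but is unlikely to alter the comparison.

Finally, antibody travels with the supernatant onto the Vero cells. It could suppress detection in the least diluted wells if it binds their receptor, but it is heavily diluted at the endpoints that define a tenfold drop from a healthy yield, and carryover is again matched.

We should therefore expect overlapping curves and essentially equal concentrations for 90% yield reduction, within assay scatter of roughly two- to threefold. Protection here comes from the binding arms, so the plan stands, although equality in culture would not establish equality in an animal.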